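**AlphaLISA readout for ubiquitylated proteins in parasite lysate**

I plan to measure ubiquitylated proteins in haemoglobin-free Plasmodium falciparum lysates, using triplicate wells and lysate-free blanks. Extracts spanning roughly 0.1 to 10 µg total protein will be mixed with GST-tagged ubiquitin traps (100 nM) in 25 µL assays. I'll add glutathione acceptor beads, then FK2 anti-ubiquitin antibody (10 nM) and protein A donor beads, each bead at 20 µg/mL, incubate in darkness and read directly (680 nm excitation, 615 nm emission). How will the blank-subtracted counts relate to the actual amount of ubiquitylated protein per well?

I'll follow the conjugates from the parasite onward. Extraction leaves insoluble ones behind, and deubiquitylases trim the rest unless inhibited. The traps then favour chains over single ubiquitins, so I am already measuring a subset. Captured material must next reach an acceptor bead, and some will stay on unbound GST-trap. FK2, a mouse IgG1, binds protein A rather weakly, losing more. These losses mainly reduce sensitivity, provided they remain a constant fraction.

My larger worry is that nothing gets washed away. If ubiquitin is roughly 0.1 to 0.5% of the protein, 10 µg in 25 µL gives about 50 to 250 nM ubiquitin, much of it conjugated. Against that I have 10 nM FK2, and beads that probably hold only nanomolar to tens of nanomolar amounts. At 0.1 µg, conjugates are scarce and can bridge both beads. At several micrograms, the surplus occupies FK2 without being attached to an acceptor, while acceptor-bound conjugates increasingly lack antibody. Fewer bead pairs form, and subtracting a blank cannot restore them.

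I therefore expect a hooked curve: counts rise with ubiquitylated protein at low input, flatten, and probably fall towards the top of the range. The peak plausibly lies around one to a few micrograms, but needs measuring. One count could then represent two very different amounts, and real accumulation could look like no change or a decrease. I would titrate the richest lysate, work well below its peak, and read each sample at two dilutions, trusting relative amounts only where dilution lowers the signal proportionally.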